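When many groups are measured on the same variables, and only some components are shared, fitting principal components separately to each cluster of groups often hides the sharing. With moderate noise, expect exactly shared components to miss the usual Tucker congruence cut-off of .95 about half the time after rotation to maximal congruence, three times in four after Procrustes rotation, and nearly always after varimax. Missing the cut-off therefore doesn't show that components differ.

The choice of rotation causes part of the shortfall. The rest may arise because each fit absorbs its own noise, or because rotating all components together blends shared with specific ones.

Instead, fit all groups jointly, using common and cluster-specific simultaneous component analysis. If you know the total number of components, the procedure below finds how many are shared nearly nine times in ten. If a scree test must choose that total too, expect success only about half the time.

1. Take the total from prior knowledge where possible. Otherwise choose it, like the cluster count, by a scree test on models with nothing shared. This often undercounts when components are weak or noise is high, so also try the runner-up and compare interpretability.

2. Standardize variables within groups. Give common components identical loadings everywhere, and let specific loadings differ between clusters. Keep scores uncorrelated, with unit variance, within each group.

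3. Alternate least-squares updates of scores, loadings and cluster membership until convergence. Keep the best of 25 random starting partitions plus one from the all-specific model; this gives fewer local minima than either kind alone. Rotate common and specific loadings separately.

4. Holding the total and cluster count fixed, record explained variance, R(s), for every number of specific components, s, from one to all. Choose the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. This ratio cannot pick either end, so also inspect the whole curve, adding the all-common model. With fewer than four components, choose by fit and interpretability.

Even with the right total, errors lean toward too much sharing, especially when specific components resemble each other across clusters.

These expectations hold for simulated data following the joint model, with a dozen variables, dozens of groups, 20–40% noise and two or three components of each kind. They aren't established for ordinary per-group PCAs, very few groups, or data with nothing shared, so check the fit curve there too.

Decide by where that curve levels off. If making the remaining common components specific adds little fit, sharing is a reasonable description, without proving them identical.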